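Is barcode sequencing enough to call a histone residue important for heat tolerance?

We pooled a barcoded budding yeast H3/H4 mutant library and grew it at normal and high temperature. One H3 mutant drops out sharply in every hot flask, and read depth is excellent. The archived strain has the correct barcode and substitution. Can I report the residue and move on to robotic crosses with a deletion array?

Not yet. A barcode reports the fitness of the whole strain, including any extra mutation or genome doubling, and all your flasks inherited the same strain. A diploidized stock would also mate on the robot, producing triploids whose poor spore survival could resemble genetic interactions.

Before pinning, compare its DNA content with known haploids and diploids by flow cytometry.

Whatever that shows, remake the mutant, since even large effects can vanish or worsen in a new host. Integrate the marked allele into a haploid that has one H3-H4 locus replaced by another marker and one intact. Screen for the marker swap, verify by flanking PCR and sequencing, and cross in the second locus deletion. Construct a wild type likewise, check ploidy and freeze early. Then measure several independent isolates at both temperatures.

Report the residue if the defect recurs and cosegregates, and use those isolates for the array. Meanwhile, you have a heat-sensitive library strain. How often such hits mislead is poorly known, so test yours directly.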